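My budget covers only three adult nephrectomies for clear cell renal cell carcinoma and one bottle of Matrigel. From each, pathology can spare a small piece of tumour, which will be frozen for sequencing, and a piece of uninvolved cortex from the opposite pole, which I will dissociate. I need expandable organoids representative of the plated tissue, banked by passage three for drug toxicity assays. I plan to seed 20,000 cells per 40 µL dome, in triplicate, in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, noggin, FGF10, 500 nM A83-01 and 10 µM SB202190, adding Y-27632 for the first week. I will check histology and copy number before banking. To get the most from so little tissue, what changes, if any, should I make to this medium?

The piece you are plating is uninvolved cortex, so this medium has to grow normal kidney epithelium. Clear cell tumour cultures are often overtaken by normal cells, but your tumour is going into the freezer, and normal cells are what you want. Stray tumour cells from the opposite pole are unlikely, and your copy number check, read against the matched tumour, should reveal any substantial outgrowth.

The recipe suits the job. EGF and FGF10 drive proliferation, R-spondin amplifies the cells' own Wnt signal, A83-01 limits arrest driven by TGF beta, and Y-27632 helps cells through dissociation. Noggin, nicotinamide and SB202190 may be dispensable, but finding out would spend tissue and Matrigel for an uncertain gain. Your nine starting domes take only 360 µL, and three splits at one to three would bring the total to about 14 mL if you carried everything forward, so the bottle will probably set the size of your bank.

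I am less sure about how representative the cultures will be. Cortex contains proximal and distal tubules, collecting ducts, glomeruli, vessels and stroma. I would expect podocytes, endothelium and most stroma to disappear early. Proximal cells dominate the starting tissue, but they tolerate ischaemia and digestion poorly, and those that grow tend to lose their mature transporters. By passage three you could have healthy tubular organoids with normal copy number that lean towards distal or collecting duct identity. A drug that enters through proximal transporters could then look falsely safe. No simple change to an expansion medium would reliably prevent that, and banking early already helps to limit the drift.

The medium could also soften the toxicity readout, because N-acetylcysteine supports glutathione synthesis and can react with drugs such as cisplatin, while p38 inhibition dampens stress responses. That matters during drug exposure, though, and is no reason to alter expansion.

Keep the medium as written. I am fairly confident it will give you bankable tubular organoids. On the sections you already plan to cut, stain for HNF4A, GATA3 and the transporter your drugs depend on, so you know what each line can report. Then leave out N-acetylcysteine and SB202190 during the toxicity assays.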